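When does a failed treatment tell you only that you were early? Consider mutant mice with deficient uterine glands and a weak response to progesterone. Give them LIF, the signal for embryo implantation, on the normal day, and they can seem beyond rescue. Yet their uterus is merely late in becoming receptive, and a dose the next day can work.

The general point is that a timetable drawn from normal cases makes delay look like inability. Now try a biochemical problem.

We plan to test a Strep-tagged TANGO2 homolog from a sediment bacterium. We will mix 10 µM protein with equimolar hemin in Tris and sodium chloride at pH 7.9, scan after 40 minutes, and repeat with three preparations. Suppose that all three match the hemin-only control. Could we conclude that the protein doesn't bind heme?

Here too we have one appointment, fixed without knowing when the subject will be ready. Our protein corresponds to the mutant uterus, and forty minutes, ample for familiar heme proteins, corresponds to the normal day. All three preparations could agree and all be read too soon, so that we discard a real binder.

The mice can't tell us how long to wait, or what might help. For that you need a particular fact, known mainly from one bacterial homolog. With ferric hemin, its Soret peak, the absorbance band near 412 nm, can take more than four hours to emerge. Dithiothreitol makes it earlier and larger, possibly by reducing the iron.

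Unlike the mice, our samples need no later dose, just continued watching. Run matched reactions with and without 5 mM fresh dithiothreitol, at 20 °C in the dark, and scan hourly for six hours. Subtract hemin-only and protein-only controls of the same age and condition. Until you have done that, report only that no peak appeared in forty minutes without reductant.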